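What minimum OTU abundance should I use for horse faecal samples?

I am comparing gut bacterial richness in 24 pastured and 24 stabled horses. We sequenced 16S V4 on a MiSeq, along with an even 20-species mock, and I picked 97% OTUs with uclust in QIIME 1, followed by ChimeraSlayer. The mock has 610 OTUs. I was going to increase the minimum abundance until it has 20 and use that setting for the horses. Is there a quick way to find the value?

Best answer: I would change the pipeline instead. Your mock's members each make up roughly 5% of it, so they survive harsh filtering. Many real horse gut bacteria are rare, and a cutoff tuned to the mock could cost you around half your richness.

Uclust can leave hundreds of spurious OTUs, including chimeras that ChimeraSlayer misses because their parents are closely related or number more than two. Remove PhiX and other non-16S reads, then reprocess with UPARSE, mothur or a denoiser, which usually leave far fewer.

Next, drop OTUs with one or two reads overall, and provisionally those totalling less than 0.00005 × all reads. With housing labels hidden, tabulate what each horse retains at cutoffs on either side. That 0.005% is only a convention, so lower it if it removes credible OTUs abundant in a few animals.

Check that all 20 mock members appear, and align the extras to their references in segments. Mosaics indicate chimeras, while matches to horse libraries suggest contamination. Finally, rarefy and see whether the housing difference holds across cutoffs.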